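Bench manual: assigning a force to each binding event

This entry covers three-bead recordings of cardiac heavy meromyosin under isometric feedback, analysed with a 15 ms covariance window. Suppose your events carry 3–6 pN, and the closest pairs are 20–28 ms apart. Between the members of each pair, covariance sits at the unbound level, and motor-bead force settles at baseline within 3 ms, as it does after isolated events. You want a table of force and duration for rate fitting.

When myosin really leaves actin under load, motor-bead force relaxes to baseline. That makes force a useful check on covariance, which can rise briefly during an apparent attachment under feedback, as noticed with human β-cardiac heavy meromyosin on one instrument. A short gap is suspect when force holds beyond the normal relaxation time. In your pairs, it falls on schedule from a clearly measurable load, and covariance stays unbound. These are real detachments.

1. Enter both members of each pair separately, since combining a release and a rebinding would exaggerate the lifetime.
2. Exclude events lasting less than 30 ms, because durations below two windows are unreliable.
3. Take the mean force from 2 ms after binding until 2 ms before release, which keeps the edges out of the average.
4. Subtract the reading 4 ms after release. Your force has settled by then, so this is a valid baseline.

Build the table from ordinary single-pass detection and proceed to the rate fit.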